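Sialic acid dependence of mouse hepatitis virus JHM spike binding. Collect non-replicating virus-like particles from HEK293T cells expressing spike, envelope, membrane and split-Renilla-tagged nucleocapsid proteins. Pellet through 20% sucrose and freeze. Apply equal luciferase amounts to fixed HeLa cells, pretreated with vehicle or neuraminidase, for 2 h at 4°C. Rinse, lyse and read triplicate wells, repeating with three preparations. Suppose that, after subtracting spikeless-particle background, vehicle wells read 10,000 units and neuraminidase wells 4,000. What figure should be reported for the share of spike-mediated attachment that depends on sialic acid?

The subtraction leaves 10,000 units of spike-dependent binding, of which neuraminidase removes 6,000. Since the cells are fixed and kept cold, uptake and replacement of surface sialic acids should contribute very little, making this a fairly direct attachment measurement.

One concern is whether the particles carry enough intact spike. Sialic acid binding is weak and benefits from multiple contacts, and JHM spike can shed S1 during handling, so pelleting and freezing could reduce avidity. However, particles with no functional spike should behave like the background you subtract, and both conditions receive the same preparation. To change the ratio substantially, spike loss would have to shift the balance between sialic acid binding and other spike contacts. That could make the exact percentage differ for authentic virions, but nothing here suggests a large distortion. The particles assemble with the viral membrane and envelope proteins and show clear spike-dependent binding.

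Digestion might also be incomplete, or change nonspecific sticking. Surviving sialic acids would make the measured share an underestimate, so the remainder should not automatically be called independent of them. A background shift would have to be about 1,000 units to move the result by ten percentage points, and subtracting spikeless values from correspondingly treated wells takes care of it.

Report about 60%, calculated as (10,000 − 4,000)/10,000, with the spread across the three preparations. Describe it as the neuraminidase-sensitive share of spike-mediated attachment of these JHM virus-like particles to fixed HeLa cells at 4°C. HeLa cells lack mouse CEACAM1a, so the figure applies to attachment without that receptor.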